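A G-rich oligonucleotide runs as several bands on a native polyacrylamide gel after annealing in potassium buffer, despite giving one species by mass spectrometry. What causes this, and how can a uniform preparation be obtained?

The bands are most likely different folds and multimers of the same strand. Routine mass spectrometry disrupts these assemblies, so they all give one mass. I would work through the following causes in order.

1. Intermolecular quadruplexes or stacked dimers are likeliest. Anneal at 2, 20 and 100 µM and load equal amounts: slow bands that grow with concentration are multimers. To minimize them, fold at 1 to 5 µM and avoid concentrating or freezing afterward.

2. Competing or trapped intramolecular folds give bands whose proportions are independent of concentration. Heat at 95 °C for five minutes in potassium-free buffer, add KCl while hot, and compare slow cooling with cooling on ice, which often favors monomers. Try 10 to 20 mM potassium as well as 100 mM.

3. Unfolding during electrophoresis produces smears or extra bands. Include 10 to 20 mM KCl in both gel and running buffer, and run cold at low voltage.

If the mixture persists, isolate the desired species by size exclusion or native gel extraction, then rerun it a day later to check for re-equilibration. If it redistributes, redesign the oligo: flanking thymines discourage stacking, and replacing surplus guanines limits alternative folds.

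One band can still contain several conformers, so check the imino proton NMR spectrum if a single topology is essential.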